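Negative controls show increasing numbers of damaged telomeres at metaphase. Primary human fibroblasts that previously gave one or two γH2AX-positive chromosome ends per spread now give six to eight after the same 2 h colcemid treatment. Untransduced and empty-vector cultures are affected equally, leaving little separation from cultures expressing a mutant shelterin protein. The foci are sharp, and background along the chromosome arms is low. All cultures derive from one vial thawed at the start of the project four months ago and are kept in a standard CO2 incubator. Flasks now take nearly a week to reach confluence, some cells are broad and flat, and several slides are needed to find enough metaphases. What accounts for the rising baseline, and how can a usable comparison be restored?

Your fibroblasts are almost certainly approaching replicative senescence. Four months of growth has shortened their telomeres, probably hastened by atmospheric oxygen, and short telomeres attract γH2AX while still resisting fusion. Slow growth, flat cells and scarce metaphases all fit, while sharp foci and equally affected untransduced cells argue against staining or vector problems.

The fix is to rebuild the comparison in young cells:

- Thaw the earliest vial available, or buy low-passage stock, and freeze ten or more vials within a few passages.
- Stain young and current cultures side by side with the same 2 h colcemid. A return to one or two positive ends in the young cells confirms that the problem lies in the old culture. A 24 h EdU label or senescence-associated β-galactosidase stain provides supporting evidence.
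- Remake empty-vector, wild-type and mutant lines together, and score them at matched population doublings within two or three weeks of selection.
- Log cumulative doublings and return to the bank after about 10 to 15, or sooner if controls exceed roughly three positive ends.
- Use 3 to 5% oxygen if available. It slows the drift but will not rejuvenate the old cultures.
- Split a day or two before harvest and collect at 50 to 70% confluence. Avoid extending colcemid to get more metaphases, because prolonged arrest itself deprotects telomeres.

If young cells also score high or grow slowly, test for mycoplasma, then check the serum lot and incubator conditions.

For a long project, introduce hTERT into early-passage cells to stabilise the baseline. Telomerase can mask phenotypes that depend on shortening, so confirm the key result in young primary cells.

Before discarding any data, plot control counts against harvest date. Early experiments with low, matched controls should still stand, but repeat the recent ones, since their poor separation does not show that the mutant is harmless.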